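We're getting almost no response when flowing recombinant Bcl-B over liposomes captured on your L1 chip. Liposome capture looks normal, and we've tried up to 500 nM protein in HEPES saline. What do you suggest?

My best bet is that your Bcl-B lacks its C-terminal membrane anchor. Most recombinant Bcl-2 family proteins are truncated for solubility, and without that tail they often bind plain liposomes very weakly. Check the construct boundaries first. Even if it is nominally full length, get an intact mass, because tails can be clipped during expression, which an N-terminal tag and an ordinary gel can both miss. If it is truncated and His-tagged, include about 5 mol% DGS-NTA(Ni) in the liposomes to tether it, and leave EDTA out of the buffer. That suits studies of partner binding at a membrane, but to measure insertion itself you will need full-length protein, ideally reconstituted into liposomes before capture.

Next I would look at the lipids, since phosphatidylcholine alone is a poor surface for this family. Try a mitochondria-like mix of roughly 48% PC, 28% PE, 10% PI, 10% PS and 4% cardiolipin, extruded to 100 nm. Some family members also need a BH3 partner to drive membrane association, so try adding Bim BH3 peptide, with a peptide-only injection for subtraction.

The protein could also be aggregated or lost in the tubing. Spin it, remeasure the concentration, and check it by size exclusion and Bim peptide binding, bearing in mind that a well-folded protein with no anchor can pass both. Look at the raw reference trace too, because protein sticking to exposed lipophilic groups on an L1 reference cell can cancel a real signal. Use a saturated PC surface as the reference, block with 0.1 mg/mL BSA, and keep detergent out of all buffers.

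For the next run, compare PC, the mitochondrial mix and nickel liposomes, injecting 0.5, 2 and 5 µM protein for five minutes at 5 to 10 µL/min, with fresh liposomes each cycle. Binding only to nickel liposomes points to a missing or inaccessible anchor, while binding to the mitochondrial mix points to lipid dependence. If even tethering fails, suspect the protein or its tag. cBid on the cardiolipin surface makes a useful positive control.

If SPR stays flat, incubate protein with liposomes for an hour and run a sucrose flotation, which will catch insertion too slow for a short injection.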